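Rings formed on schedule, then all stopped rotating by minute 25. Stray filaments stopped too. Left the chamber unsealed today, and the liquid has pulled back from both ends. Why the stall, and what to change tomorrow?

Evaporation is the likeliest cause, given the retreating liquid. It concentrates salts and lets in oxygen, which exhausts the scavenger and promotes photodamage. Stray filaments stopping too means the motors failed generally, so I'd leave your actin and myosin loading alone.

For tomorrow, make these changes in order of priority:

1. Fill the chamber completely and seal both ends with VALAP or vacuum grease straight after the last addition. Do incubations in a humid box, and keep damp tissue near the slide.
2. Guard against ATP depletion, the next likeliest cause. Use fresh ATP and, if you don't already, add regeneration, such as 10 mM creatine phosphate with 0.1 mg/ml creatine kinase.
3. Add fresh oxygen scavenger just before loading, and close the shutter between frames. Glucose oxidase acidifies buffer exposed to air, so don't let that mix stand.

If the sealed chamber also stalls, move to a field you haven't illuminated. Movement there means photodamage, so reduce the exposure. If everything has stopped, reopen the ends (grease makes this easy) and flow in fresh ATP buffer. A restart points to spent ATP or acidification, which calls for more regeneration or stronger buffering. No recovery suggests damaged motors, so try a fresh aliquot and check that the stage isn't warming up.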